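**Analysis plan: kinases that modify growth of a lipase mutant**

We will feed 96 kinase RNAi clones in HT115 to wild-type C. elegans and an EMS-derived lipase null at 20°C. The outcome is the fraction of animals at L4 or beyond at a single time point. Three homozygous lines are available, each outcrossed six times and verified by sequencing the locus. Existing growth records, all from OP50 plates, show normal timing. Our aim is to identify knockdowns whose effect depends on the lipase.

Growth data reflect the whole genome on a particular food, and an unrecognized mutation can leave OP50 records normal while severely delaying worms on HT115 alone. Outcrossing does not guarantee its removal. Retention after n selected meioses is (1 − r)^n, where r is the recombination fraction, so six rounds leave roughly three chances in four at 5 cM.

**Qualification.** We will compare all three lines, the parent stock and wild type with a new CRISPR lipase deletion, on OP50 and pure empty-vector HT115. Eggs will be prepared by bleaching because 1% OP50 can hide a delay. We will measure hours to mid-L4 in triplicate, with over 50 animals per replicate and at least five days available. The precedent is a single stock, so we assume no particular failure rate.

**Decision.** Only lines matching the CRISPR allele on HT115 qualify. If none does, we will use that allele instead. The scoring time will then be fixed.

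**Hits.** Each knockdown will be compared with its own genotype on empty vector and confirmed in an independent allele.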